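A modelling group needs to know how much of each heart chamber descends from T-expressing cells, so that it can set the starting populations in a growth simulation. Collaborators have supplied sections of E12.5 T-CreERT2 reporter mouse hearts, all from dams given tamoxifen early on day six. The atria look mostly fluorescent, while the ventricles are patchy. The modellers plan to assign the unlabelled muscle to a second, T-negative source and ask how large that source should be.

Labelled area reflects both ancestry and the probability that an ancestor recombined. If labelled and unlabelled cells grow alike, coverage in a chamber is

f = a × p,

where a is the fraction descended from T-expressing cells and p is their labelling probability. Assigning 1 − f to another source assumes that p equals one.

To see what sets p, suppose recombination occurs at a rate proportional to Cre level, C, and active drug, D. For a dose at time s,

p(s) = 1 − exp(−k ∫ C(t)D(t − s) dt),

with k constant and D zero before dosing. This is only a sketch, since the link between Cre level and efficiency is correlative, but three things follow.

Because D persists for at least a day, an early dose reaches both ventricular progenitors and the atrial progenitors following hours behind. T is weaker in the first group, so coverage can differ about threefold without any difference in a.

Moving s a day earlier multiplies weak Cre by residual drug. Label becomes sparse, with no guarantee of sparing late cells.

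Moving s later sends p towards zero for any cohort whose Cre has gone, however strong it was. Loss of label therefore reveals order.

The group should proceed as follows.

1. Estimate relative C by staining different stages together for the oestrogen receptor domain and measuring nuclear intensity under identical imaging.
2. Time the onset of activity with nuclear Cre and PCR for recombination. Dose before T starts to obtain a lower bound on its duration.
3. Use two-hour matings, and stage parallel litters morphologically.
4. Dose successive litters later, extending through E7 plus 11 hours. At E12.5, calculate labelled over total myocardial area by chamber, comparing within hearts.
5. Enter the cohorts into the simulation in the order in which they lose label.

The present sections give only a lower bound on a. They cannot size a T-negative source or show that one exists, so the model should not include one on this evidence.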